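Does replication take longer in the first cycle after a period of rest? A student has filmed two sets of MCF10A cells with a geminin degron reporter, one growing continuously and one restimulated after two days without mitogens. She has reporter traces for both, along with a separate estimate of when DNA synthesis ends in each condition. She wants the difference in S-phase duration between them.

Begin with what produces the signal. APC/C-Cdh1 destroys the reporter during G1, so fluorescence accumulates once it switches off. Fitting F(t) = a + b·t + c·max(0, t − t0) around that bend gives the onset, t0.

Detectable synthesis is a separate event, occurring at t0 + d. If synthesis ends at te, its duration is S = te − t0 − d. It follows that

ΔS = Δ(te − t0) − (d_released − d_cycling).

Timing directly from onset assumes that the last term cancels. However, d is near zero in cycling MCF10A cells and around an hour in the first cycle after starvation. The shortcut therefore adds about an hour to any lengthening of S phase.

To obtain each d, film both conditions, give EdU for 10–15 minutes as cells enter S phase, and fix at once. Group cells by time since t0 into 20–30 minute bins of over 50 cells. Then d is where median EdU rises and remains above that of reporter-low G1 cells. Prefer this measurement to the thinly supported one-hour figure, and treat the corrected durations as population estimates.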